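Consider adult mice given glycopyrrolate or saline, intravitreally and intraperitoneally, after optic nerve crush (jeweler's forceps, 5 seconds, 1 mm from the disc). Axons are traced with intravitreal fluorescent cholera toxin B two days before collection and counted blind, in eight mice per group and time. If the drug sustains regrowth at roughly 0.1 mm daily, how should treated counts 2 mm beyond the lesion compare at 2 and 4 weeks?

Let's put distance against time. At 0.1 mm daily, the growth front reaches about 1.4 mm by two weeks and 2.8 mm by four. It crosses our counting line around day 20, or a few days later if growth starts slowly. Two days is ample for tracer transport over these distances.

Now, could axons spared by the crush masquerade as regrowth? Saline controls get the same surgery and injections, but sparing need not cancel perfectly, because a protective drug could keep more spared axons alive and transporting tracer. However, a firm five-second forceps crush normally severs essentially all mouse optic axons, so we expect sparing only in an occasional failed operation. Spared axons would also already be labelled at 2 mm at two weeks, typically running straight on towards the chiasm. To fake a late rise, they would have to be concentrated in the four-week treated mice, or recover transport only then, and both are unlikely. We can check that the fibres are tortuous and end within the nerve.

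We therefore expect treated counts at 2 mm to be essentially zero at two weeks, like saline, and clearly higher at four weeks, while saline stays near zero. The rate alone cannot tell us how many axons will arrive. Substantial labelling there at two weeks would suggest sparing or faster growth than assumed.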